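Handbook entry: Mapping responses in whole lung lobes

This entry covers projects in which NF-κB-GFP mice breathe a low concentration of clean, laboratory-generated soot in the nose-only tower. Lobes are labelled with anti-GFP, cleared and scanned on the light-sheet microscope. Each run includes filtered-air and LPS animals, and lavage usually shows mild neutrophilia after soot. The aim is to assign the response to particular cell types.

1. Reserve unfixed lungs for qPCR of purified cells, because soot-inflamed lobes may scan blank throughout while LPS lobes shine. Imaging more tissue does not strengthen a faint label.
2. Isolate type II cells and macrophages at early and peak times, excluding neutrophils, whose transcripts mimic macrophage activation.
3. Assay Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz against Actb and Hprt. Compare with matching filtered-air fractions, since baselines differ between populations.
4. Score cells as responsive when several targets rise across at least four independent preparations. Do not require GFP, as its absence excludes nothing.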